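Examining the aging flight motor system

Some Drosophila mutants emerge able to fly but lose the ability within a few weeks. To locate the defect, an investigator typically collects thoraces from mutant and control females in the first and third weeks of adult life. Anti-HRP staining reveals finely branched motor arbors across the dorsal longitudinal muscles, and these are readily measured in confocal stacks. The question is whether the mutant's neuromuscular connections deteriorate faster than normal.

These images arise from antibody binding to neuronal membrane, which can persist and even extend after synapses decay. Deteriorating arbors are therefore often as long as before or longer, although the direction varies with background and perturbation.

Measure what the boutons retain instead. Identify them by HRP alone, then score co-stained Synapsin and dPak against thresholds fixed from young controls. For each, calculate 100 × positive boutons / all boutons. A steeper fall with age than in the matched background supports defective maintenance. Because the evidence is modest, pilot each new line.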